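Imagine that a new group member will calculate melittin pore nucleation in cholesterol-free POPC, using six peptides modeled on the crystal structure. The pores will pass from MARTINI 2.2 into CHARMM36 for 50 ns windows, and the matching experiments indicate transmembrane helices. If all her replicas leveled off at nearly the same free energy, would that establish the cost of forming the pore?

It would establish the cost only for that preparation.

1. Rebuild with a continuous helix as the default, since experiments indicate spanning peptides. The crystal's kinked assignment runs roughly 25 kJ/mol higher despite looking converged, because 50 ns windows don't erase starting structures.
2. Compute profiles for both assignments, prepared identically with three independent replicas each. Results differ across labs, so check the gap here.
3. Use the helix if they agree within replica error. Otherwise, since the lower value isn't necessarily correct, report both as dependent on preparation.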